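Two neurons may track different features of a choice, such as what is offered and what is taken, yet fire in similar patterns. Picking the best-scoring clustering of such responses tends to underestimate how many features are encoded, probably partly because neighbouring clusters fuse.

Light scattering can report purified gene-delivery particles at several times their true diameter. They stick together in plain buffer, probably by their sugar coats, and the instrument sizes the clumps. Though the mechanisms differ, each method returns one item where there were several.

Exercise.

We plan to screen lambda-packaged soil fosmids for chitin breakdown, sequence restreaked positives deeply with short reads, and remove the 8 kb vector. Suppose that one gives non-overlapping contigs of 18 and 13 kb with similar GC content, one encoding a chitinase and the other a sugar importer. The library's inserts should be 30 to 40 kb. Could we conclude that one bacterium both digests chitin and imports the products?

Solution. The claim rests on one clone representing one fragment, but a tally of objects misses any joining within them. Match the clone to the fused cluster or clump, and inserts to the features or particles. The error would be too few sources with too many genes each, here an invented pathway.

We could not conclude it yet. Ligation can place two inserts in one circle, alternating with two full backbones. Short-read assembly reduces the backbones to one sequence, which is then removed. The expected insert total is no defence: 31 kb gives 39 kb with one backbone and 47 kb with two, both within lambda's roughly 38 to 52 kb.

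First inspect untrimmed reads. A double construct should show four vector junctions instead of two, and about twice the insert's depth over the vector, though depth is only suggestive. Then settle the structure with long reads spanning each backbone into unique flanks, and confirm it with a diagnostic digest. Meanwhile, report two contigs whose linkage in the source DNA is unknown.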